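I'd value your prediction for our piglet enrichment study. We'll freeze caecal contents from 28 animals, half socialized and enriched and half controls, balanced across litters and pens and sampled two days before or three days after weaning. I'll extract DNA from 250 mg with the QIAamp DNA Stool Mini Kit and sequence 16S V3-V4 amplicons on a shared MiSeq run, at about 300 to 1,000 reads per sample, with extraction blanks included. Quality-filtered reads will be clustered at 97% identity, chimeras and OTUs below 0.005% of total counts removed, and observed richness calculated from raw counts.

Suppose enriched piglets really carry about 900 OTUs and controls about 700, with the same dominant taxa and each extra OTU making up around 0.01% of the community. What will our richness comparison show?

The deciding quantity is how many reads land on the extra taxa. Two hundred OTUs at 0.01% each total 2% of the community, or about 6 to 20 reads per sample. Each has only a 3 to 10% chance of detection, so the true gap of 200 shrinks to roughly 6 to 19 observed OTUs.

Meanwhile, depth varies more than threefold, and these samples are far from saturation. Raw richness could therefore differ by roughly 100 OTUs through read count alone, swamping that signal with 14 animals per group. Rarefying would remove the depth imbalance but could not recover unseen taxa.

The abundance filter does little here, since 0.005% of roughly 18,000 total reads is about one read. With deeper sequencing it would matter, because an OTU at 0.01% in half the animals averages exactly the cutoff.

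The comparison will most likely show no convincing difference, with both groups far below their true richness and values tracking read count. That would be a false negative. Sequence to about 30,000 to 50,000 retained reads per sample, giving 95 to 99% detection of each extra OTU, relax the filter, and compare at equal depth, accounting for sampling day.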